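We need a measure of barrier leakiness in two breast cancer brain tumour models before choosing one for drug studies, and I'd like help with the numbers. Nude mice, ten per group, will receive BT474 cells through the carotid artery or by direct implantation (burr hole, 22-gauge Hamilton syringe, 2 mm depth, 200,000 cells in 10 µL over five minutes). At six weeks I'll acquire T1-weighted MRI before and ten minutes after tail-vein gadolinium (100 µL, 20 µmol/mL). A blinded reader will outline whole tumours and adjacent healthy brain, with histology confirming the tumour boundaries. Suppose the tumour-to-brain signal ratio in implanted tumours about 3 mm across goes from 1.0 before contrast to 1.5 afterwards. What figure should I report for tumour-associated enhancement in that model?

Dividing tumour signal by adjacent healthy brain removes changes in overall scanner scaling between the two acquisitions. The relative enhancement is then the change in that ratio divided by its starting value: (1.5 − 1.0)/1.0 = 0.5.

With direct implantation, it is natural to ask whether some of this is leakage from the needle wound. A puncture does open the barrier, but it largely reseals over days to a couple of weeks, and you are imaging at six weeks. The geometry is reassuring too. A 22-gauge needle is about 0.7 mm wide, so a 2 mm track occupies roughly 0.8 mm³, against roughly 14 mm³ for a 3 mm tumour. Even if the whole track lay inside your outline, it would make up only about 6% of the volume. That healed track would have to enhance by several hundred percent to explain the whole-tumour average, which is not plausible. Your histologically confirmed outlines also keep the measurement on tumour tissue.

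Calculate the value for each mouse, then give the group mean with its standard deviation or confidence interval. Treat the carotid group the same way, averaging multiple lesions within each animal. State the dose (2 µmol per mouse) and the timing, since this index of leakiness depends on both.

For the implanted model, report 50% tumour-associated enhancement relative to healthy brain at ten minutes, equivalent to a 1.5-fold rise in the tumour-to-brain ratio.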